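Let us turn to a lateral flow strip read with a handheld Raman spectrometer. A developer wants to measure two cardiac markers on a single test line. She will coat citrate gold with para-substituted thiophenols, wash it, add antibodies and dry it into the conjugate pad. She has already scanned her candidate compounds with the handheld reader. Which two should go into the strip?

Most people choose well-spaced peaks and trust polar groups to keep the gold suspended, which can destroy the colloid before it reaches any strip. These particles need negative charge, and thiols displace the citrate providing it. Electron-withdrawing substituents limit that loss, whereas polar donors such as methoxy, hydroxy and amino bring aggregation. So look up Hammett σp, keep the strongly positive candidates, and only then compare peaks. Nitro and cyano lead, provided her reader reaches cyano's 2225 cm⁻¹ band. The ranking is approximate, so she should confirm that colour and absorbance survive centrifugation.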